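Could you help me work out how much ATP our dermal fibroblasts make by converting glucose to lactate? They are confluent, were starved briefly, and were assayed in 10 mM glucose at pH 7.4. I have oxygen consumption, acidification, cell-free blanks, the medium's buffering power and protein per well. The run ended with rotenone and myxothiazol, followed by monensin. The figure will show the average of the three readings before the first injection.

Your existing wells are enough for the standard calculation. Extra controls matter when acidification after respiratory inhibitors and monensin is used to estimate maximum capacity, because even cells without sugar can give a signal under those conditions. Your figure uses readings taken before any drug went in, so that background does not apply and you should subtract nothing for it.

1. Subtract the cell-free blanks from your three readings and average them for each well.
2. Divide acidification in mpH/min by buffering power in mpH/pmol H⁺ to get total proton production.
3. Find mitochondrial oxygen consumption by subtracting the rate left after rotenone and myxothiazol from the initial rate.
4. Multiply that value, in pmol O₂/min, by 0.95 and subtract it from proton production. This step deserves the most care, because your cells were still respiring and their CO₂ was acidifying the medium.
5. Count one ATP for each remaining proton and divide by protein.

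Report the result in pmol ATP/min/µg protein as basal ATP production from the conversion of glucose to lactate.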